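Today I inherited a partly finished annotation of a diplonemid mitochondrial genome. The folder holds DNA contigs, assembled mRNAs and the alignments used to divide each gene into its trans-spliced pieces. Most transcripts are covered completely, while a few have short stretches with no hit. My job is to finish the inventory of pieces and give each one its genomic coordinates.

The stretches without hits border module ends, which is where diplonemids often concentrate A-to-I and C-to-U editing. Enough edits would halt an alignment and make the remainder look like a tiny missing module. Before adding any, I will continue both neighbouring alignments into their genomic flanks, without gaps, letting genomic A correspond to transcript G and genomic C to transcript T. Wherever a substantial extension fits, I will move the boundary and keep the count. Anything else stays unassigned while I search further.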